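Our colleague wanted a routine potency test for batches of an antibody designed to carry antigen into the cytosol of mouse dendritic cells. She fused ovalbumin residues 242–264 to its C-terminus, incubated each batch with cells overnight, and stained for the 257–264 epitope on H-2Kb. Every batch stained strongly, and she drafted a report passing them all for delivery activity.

This test might also pass an inactive batch. With nothing after residue 264, the epitope can bind surface MHC-I without being internalized. She should extend the native sequence to about 277–280, so that presentation requires cutting by the proteasome. A token extension will not do, because tails below roughly seven residues can prevent presentation altogether.

These lengths are borrowed from a single human HLA epitope and need checking in mouse cells. She should compare several tails and adopt the strongest that stains after 18 hours at 37 °C but not after 3 hours at 4 °C.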